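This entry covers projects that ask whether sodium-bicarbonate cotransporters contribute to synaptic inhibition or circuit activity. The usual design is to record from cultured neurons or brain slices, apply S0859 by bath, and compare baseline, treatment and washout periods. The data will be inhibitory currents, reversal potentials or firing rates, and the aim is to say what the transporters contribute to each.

1. Decide whether GABA-A receptors can influence the measurement, because S0859 can block their responses. You are exempt only if the entire preparation lacks them or they are fully blocked throughout.
2. For GABA-dependent measurements in mature hippocampal cultures, never use 50 µM. It abolishes spontaneous GABA-A currents within minutes, through a postsynaptic block.
3. Test any other conditions, since the block has been neither established nor excluded there. In 1 µM tetrodotoxin, which stops spiking, record responses to focal 30 µM isoguvacine before and during S0859. Match your project's preparation, dose and exposure time.
4. Abandon the drug for this question if the responses decline. Washout, vehicle and pH measurements cannot rescue it, because none excludes lost inhibition.
5. If the responses persist, seek independent evidence, such as transporter deletion. Passing the test only makes this one confound unlikely.
6. Assign the effect to the transporters once responses persist and the independent evidence agrees. Until then, report a drug effect and state that loss of GABA-A signalling remains possible.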